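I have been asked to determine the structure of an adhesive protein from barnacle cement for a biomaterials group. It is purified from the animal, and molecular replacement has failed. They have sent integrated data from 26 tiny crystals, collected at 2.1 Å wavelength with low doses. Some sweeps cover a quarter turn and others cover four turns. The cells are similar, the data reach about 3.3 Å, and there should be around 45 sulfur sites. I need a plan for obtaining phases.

The decision that matters most is how I merge. Sulfur will give Bijvoet differences of only about 1%, and errors left by conventional scaling can cover them regardless of multiplicity. I could wrongly condemn good crystals on the strength of an AIMLESS log.

First, I will put all 26 sets on the same indexing and feed them, unmerged, to phenix.scale_and_merge with Friedel mates kept separate. It scales locally in reciprocal space and weights each set to preserve anomalous differences.

Second, I will lower minimum_datafile_fraction from 0.30 to about 0.05, or below my smallest-to-largest ratio of observation counts, so that the quarter turns are included. I expect many sets to show zero or slightly negative anomalous correlation individually, and I will keep them.

Third, I will cluster the cells in BLEND but merge each cluster in Phenix, since BLEND's synthesis mode calls AIMLESS. I will compare the clusters with the full merge using phenix.anomalous_signal and SHELXC. Everything stays unless a subset is clearly better or a crystal is truly non-isomorphous.

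Fourth, I will judge the signal. Encouraging values would be a half-set anomalous correlation of roughly 0.6 or more and d″/σ of around 1.3 near 3.4 Å, where noise gives 0.8. I want multiplicity of a few hundred and overall I/σ well past 100, since even 60-fold data can fall short. If the signal is still weak, I will request long, low-dose sweeps from good crystals.

Fifth, I will pass the Phenix intensities to SHELXC, cut where d″/σ drops to 1.3–1.4 even if that is near the diffraction limit, and run up to 10,000 SHELXD trials. I am looking for a detached high group in CCall against CCweak, which I will confirm by density modification.

These guides derive from one protein with little radiation damage. It is unclear whether local scaling or weighting helps more, or how XSCALE compares, so I will check alternative merges on these data too.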